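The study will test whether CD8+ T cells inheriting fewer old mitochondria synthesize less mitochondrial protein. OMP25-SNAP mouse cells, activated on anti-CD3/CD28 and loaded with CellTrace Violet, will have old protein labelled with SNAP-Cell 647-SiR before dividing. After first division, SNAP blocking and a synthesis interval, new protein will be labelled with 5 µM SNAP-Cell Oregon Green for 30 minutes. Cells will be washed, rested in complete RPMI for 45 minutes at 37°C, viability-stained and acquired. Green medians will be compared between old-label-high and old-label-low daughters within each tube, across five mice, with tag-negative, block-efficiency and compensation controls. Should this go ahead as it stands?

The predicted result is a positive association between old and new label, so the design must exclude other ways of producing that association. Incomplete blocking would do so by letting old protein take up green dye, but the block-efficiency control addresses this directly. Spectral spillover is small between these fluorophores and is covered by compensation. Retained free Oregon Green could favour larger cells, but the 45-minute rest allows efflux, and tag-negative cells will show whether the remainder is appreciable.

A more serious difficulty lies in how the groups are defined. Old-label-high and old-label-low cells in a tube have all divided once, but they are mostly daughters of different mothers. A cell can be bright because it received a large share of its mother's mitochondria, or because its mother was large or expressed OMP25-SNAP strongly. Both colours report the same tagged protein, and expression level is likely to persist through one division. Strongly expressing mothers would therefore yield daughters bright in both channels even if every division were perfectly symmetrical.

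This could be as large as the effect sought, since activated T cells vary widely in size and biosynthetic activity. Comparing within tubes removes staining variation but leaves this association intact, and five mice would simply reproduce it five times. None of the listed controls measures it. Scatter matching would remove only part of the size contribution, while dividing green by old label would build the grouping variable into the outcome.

Even between sisters, though, could one process lower both colours after labelling? Mitochondrial degradation would do so, and the rest at 37°C gives it time to act while no further pulse replaces the lost signal. Daughters that have cleared more old protein might simply clear more green protein before they are read. That argument gives no rate. For that I rely on what has been measured experimentally with this reporter in activated CD8+ T cells, which is narrow evidence: almost all cells start out green, but old-label-low cells tend to lose signal through autophagy quickly enough for 45 minutes to matter. The washout therefore risks making rapid turnover look like weak synthesis.

The study should go ahead only with the warm rest removed from the synthesis measurement, so that cells are washed and stained cold and acquired immediately. A parallel warm aliquot, with or without bafilomycin A, can show whether the subsets retain label differently. Differences between mothers remain a separate concern, so any gap that survives in the immediate reading should be checked in imaged sister pairs before it is attributed to inheritance.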